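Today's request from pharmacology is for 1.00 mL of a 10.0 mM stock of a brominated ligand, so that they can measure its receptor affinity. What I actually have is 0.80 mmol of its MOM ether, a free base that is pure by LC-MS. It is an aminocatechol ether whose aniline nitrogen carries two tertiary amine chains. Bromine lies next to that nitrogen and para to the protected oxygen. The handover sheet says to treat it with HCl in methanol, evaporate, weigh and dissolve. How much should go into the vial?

The affinity will only mean something if the solid is the right compound, so the acid comes first. This bromine will be para to a hydroxyl and ortho to an amino group. On such a rich ring, HCl can remove it or replace it with chlorine. Both side products might bind the receptor, and careful weighing would not reveal them.

The likely equilibrium is ArBr + HX ⇌ ArH + BrX. Chloride produces a chlorinating mixture, whereas bromide produces Br₂, which can regenerate my ligand. Shortening the HCl treatment would leave that route open, so I will change to HBr. There is little precedent and the mechanism is only proposed, so I will try 0.10 mmol first.

1. I will dissolve that portion in 1.0 mL of dry methanol and cool it to −60 °C in the hood. I will keep out chloride and any electron-rich scavenger that could trap bromine.
2. I will add 30 µL of acetyl bromide, about 4 equivalents, slowly because it releases heat as it forms HBr.
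3. I will stir for 30 minutes cold and about 12 hours at room temperature, confirm conversion, and evaporate without aqueous workup.
4. I will search the LC-MS for a halogen-free ion 78 below the product's ⁷⁹Br ion and a 3:1 pair 44 below it. Proton NMR could miss the chloride, whose aromatic splitting is the same.
5. If it is clean, I will process the remainder and obtain an elemental analysis to find n, the number of HBr units. The aniline can also be protonated, so n may well be three.

The formula weight is then the free phenol's molecular weight plus 80.91 × n. I need 10.0 µmol, so I will multiply that formula weight by 0.0100 to get the mass in milligrams and make it up to 1.00 mL.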